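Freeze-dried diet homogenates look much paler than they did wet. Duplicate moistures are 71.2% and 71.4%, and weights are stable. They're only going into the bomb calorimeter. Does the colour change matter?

No, the colour change doesn't matter for bomb calorimetry. Freeze-drying replaces water with tiny air spaces that scatter more light, so the material looks paler with no change in its energy content. Your duplicates agree well and the weights are stable, so go ahead.

The dried material takes up moisture quickly, which would lower your measured energy per gram, so keep it sealed in a desiccator and weigh each pellet promptly. To convert back to a wet basis, multiply the gross energy per gram of dry sample by 0.287, the dry matter fraction from those duplicates.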